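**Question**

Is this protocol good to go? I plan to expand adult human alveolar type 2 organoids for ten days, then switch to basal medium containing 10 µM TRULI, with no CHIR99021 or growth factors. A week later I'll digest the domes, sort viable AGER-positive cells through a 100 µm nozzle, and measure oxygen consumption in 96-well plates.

**Best answer**

I'd question taking the strongest available treatment without trying anything milder. Useful output often traces a hump, with the harshest conditions on its far side. Ketone labelling in natural organic matter does this: moderate reagent doses work best, and a big excess inexplicably gives less product.

Your excess is removing growth support while inhibiting LATS. The resemblance is only a pattern, but adult organoids treated this way can become shrunken, vacuolated and hard to dissociate without harm. You could collect too few cells and mistake their injury for low type 1 respiration.

Change the medium before starting. Add TRULI to complete expansion medium, retaining CHIR99021, growth factors and the usual inhibitors, because AGER induction doesn't depend on removing them. Feed every two to three days. Digestion can still take thirty minutes, so pipette and inspect every four, then quench in 10 mL of cold wash medium. Expect a mixed, chiefly transitional culture, and pilot the AGER sort and an uncoupler response on spare domes.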